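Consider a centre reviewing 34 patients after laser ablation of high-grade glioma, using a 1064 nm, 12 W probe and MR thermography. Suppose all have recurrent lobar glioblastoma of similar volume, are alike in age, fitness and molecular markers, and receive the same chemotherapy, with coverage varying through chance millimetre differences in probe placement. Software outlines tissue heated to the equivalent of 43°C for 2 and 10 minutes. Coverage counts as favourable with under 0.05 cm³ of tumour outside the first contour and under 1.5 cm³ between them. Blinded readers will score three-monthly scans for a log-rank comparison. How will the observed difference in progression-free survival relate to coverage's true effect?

I picture a tumour cell at the edge of the ablation. Near the probe, its neighbours coagulate almost immediately. Further out, it warms for minutes, is cooled by nearby vessels and then returns to body temperature. If it receives less than the equivalent of two minutes at 43°C, it will probably mount a heat-shock response, recover and divide again. At higher doses, delayed death becomes more likely. The contours are not sharp death boundaries, but they do rank the chance of survival, and the comparison only needs favourable coverage to mean more thorough heating.

Next I ask whether that cell escaped because its tumour was already worse. Large, deep or awkward tumours are usually harder to cover and progress sooner, which could create an apparent benefit. Here, though, the patients share diagnosis, lobar location, volume, age, fitness, markers and chemotherapy, and coverage varies by chance placement. That is close to random allocation, leaving no evident source of confounding large enough to change the reading.

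Over the following weeks, the dead tissue swells and develops an enhancing rim, while surviving cells regrow. Could readers mistake the rim for progression? Sometimes they could, but both groups receive similar ablations and the readers are blinded, so a strong imbalance is unlikely. Such errors, together with three-monthly scans, would mostly blur the timing and somewhat soften a real difference. Infiltrating cells beyond either contour will also cause recurrence in both groups, but that limits the true benefit itself and does not bias its measurement.

I therefore expect the observed difference to be a fair estimate of the true effect of favourable versus unfavourable coverage in patients like these, without systematic inflation from patient selection. If better coverage delays regrowth, that group should show longer progression-free survival. With 34 patients, the estimate could fall well to either side of the truth, so I would report the hazard ratio and its interval alongside the log-rank result.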